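If you gave zebrafish larvae fresh kinase inhibitor every day, you'd assume that the enzyme stayed inhibited. Yet its target can become fully phosphorylated again within days, possibly because feedback raises the amount of enzyme. Sample only then, and you are studying an animal that has escaped the block.

Or take cultured cells infected with a virus. A drug that neutralises their acidic compartments can sharply reduce yield when added in mid-replication, but leave it normal when there all along. Perhaps the cells adjust, or perhaps abruptness itself does harm. Both examples tell you that a weak response after long exposure says little about a fresh one.

Now try this.

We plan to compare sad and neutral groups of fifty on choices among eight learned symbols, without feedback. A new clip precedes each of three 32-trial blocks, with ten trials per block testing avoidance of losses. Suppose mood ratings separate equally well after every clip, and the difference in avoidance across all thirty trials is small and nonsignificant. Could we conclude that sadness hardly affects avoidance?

Notice that two thirds of our evidence comes from people already treated, and such subjects often respond less. The clips are our repeated doses, and avoidance is our phosphorylation or yield. We could therefore declare sadness unimportant when it initially mattered considerably. And whereas the fish researcher can verify inhibition with a blot, our ratings offer no equivalent assurance.

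Re-induction can shift ratings undiminished while the effect on choices falls steeply, and the cause is unknown. Averaging three equal blocks may remove a third to a half of the effect, so that result would leave the question open. Before running, move all thirty avoidance trials behind the first clip and preregister that contrast. If you must span blocks, counterbalance the items and fit group, block and their interaction, coding the first block as zero.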